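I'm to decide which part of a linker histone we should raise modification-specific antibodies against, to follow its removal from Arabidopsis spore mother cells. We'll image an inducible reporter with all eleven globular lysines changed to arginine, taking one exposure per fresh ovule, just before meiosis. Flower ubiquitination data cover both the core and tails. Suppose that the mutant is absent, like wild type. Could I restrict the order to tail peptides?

Bleaching won't explain an empty nucleus when each ovule is exposed only once. However, I'd be acquitting eleven residues on one joint test. Changes made together needn't act as they do separately, and a final absence doesn't reveal why something went missing.

This histone's globular block can disappear punctually while containing a substitution that, by itself, preserves the protein. It may be destabilised by the other changes, though that remains a guess. I could therefore buy antibodies against everything except the relevant site.

All I could say is that the block mutant doesn't persist, which leaves the globular domain open. Before ordering, I'll mutate the best-supported sites in the flower data one at a time and as a small set. I'll add younger ovules, to see whether each mutant starts as abundant as wild type. Even a normally bright block won't excuse skipping the singles. Sites whose replacement gives consistent persistence get priority for antibodies.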